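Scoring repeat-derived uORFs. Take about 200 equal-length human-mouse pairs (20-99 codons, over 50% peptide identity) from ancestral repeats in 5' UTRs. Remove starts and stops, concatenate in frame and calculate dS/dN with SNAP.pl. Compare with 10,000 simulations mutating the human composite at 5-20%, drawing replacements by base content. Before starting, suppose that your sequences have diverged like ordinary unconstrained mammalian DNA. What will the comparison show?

Unconstrained sequence should give dS/dN near 1 only if the method accounts for how DNA actually mutates. SNAP uses Nei-Gojobori counting, which treats all base changes as equally likely. In mammals, transitions outnumber transversions by roughly two to one, whereas equal rates would give one to two. This matters because about a third of possible transitions are synonymous, against about a fifth of transversions.

As a rough estimate, the synonymous share of neutral changes therefore rises from 25% to 29-30%, giving dS/dN around 1.2-1.3 without selection. CpG decay and codon composition will shift the exact value.

The simulations do not share this bias. Drawing replacements by base content preserves composition but omits the transition excess, so they will centre near 1. They will also be tightly grouped. Assuming about 40 codons per pair, the composite has 24,000 bases, giving a standard deviation of roughly 0.07 at 5% divergence and 0.04 at 20%. The neutral excess is several times that.

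The identity filter pushes the same way. Neutral human and mouse DNA is only about two-thirds identical, which puts typical peptide identity near or below 50%. Keeping pairs above that cutoff favours those that happened to escape nonsynonymous changes, and the simulated sequences face no such filter.

A useful null would evolve individual ORFs to the observed divergence with realistic transition and CpG rates, then apply the same ORF and identity filters. Matched ancestral-repeat segments outside uORFs, processed identically, would provide an empirical check.

As designed, the comparison will most likely show dS/dN of roughly 1.2 or higher, above nearly all the simulations, falsely suggesting purifying selection on peptides that are under no constraint.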